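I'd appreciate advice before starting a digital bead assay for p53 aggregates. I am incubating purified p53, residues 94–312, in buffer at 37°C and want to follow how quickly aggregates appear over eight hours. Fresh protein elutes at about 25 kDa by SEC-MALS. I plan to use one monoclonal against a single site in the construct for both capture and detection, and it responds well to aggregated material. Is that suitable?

Yes, go ahead. Using one antibody twice becomes misleading when the normal protein already repeats the epitope, as full-length p53 does in its dimers and tetramers. Your construct lacks the tetramerisation domain and has a monomer's mass, so it must self-associate to bind both antibodies.

Run the time course with buffer blanks, fresh monomer as the negative control and aggregated protein as the positive control. Dilute samples into the working range, process every time point identically, and plot blank-subtracted signal against time as a relative measure of aggregation.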